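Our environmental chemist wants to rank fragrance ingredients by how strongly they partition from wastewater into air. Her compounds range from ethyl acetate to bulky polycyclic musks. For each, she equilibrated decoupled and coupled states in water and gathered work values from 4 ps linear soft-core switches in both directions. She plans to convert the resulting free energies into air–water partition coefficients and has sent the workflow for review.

A ranking drawn straight from these runs could misplace the musks. The air-to-water concentration ratio is exp(ΔG_hyd/RT), so an error near 6 kJ/mol shifts it about tenfold at room temperature. Large solutes are most vulnerable because linear insertion squeezes water out belatedly and irreversibly.

Repair those free energies first. Leave soft-core on, and join decoupled A to coupled B through enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

For every bulky compound, calculate the mean μ and standard deviation σ of U_B − U_A in both equilibrium ensembles. Let E follow (1−λ)μ_A + λμ_B, and take s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B) as a first setting. Negative s makes the energy gap track E, so leftover water prompts its own earlier removal.

Sweep λ linearly each way, accumulating work that includes the shifting offset. The A-to-B Bennett estimate plus E(1) gives ΔG_hyd. That correction differs between compounds, so omitting it would corrupt the ranking.

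Confirm reduced dissipation and adequate work overlap before converting, extending the switches where necessary. Ethyl acetate should benefit little.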